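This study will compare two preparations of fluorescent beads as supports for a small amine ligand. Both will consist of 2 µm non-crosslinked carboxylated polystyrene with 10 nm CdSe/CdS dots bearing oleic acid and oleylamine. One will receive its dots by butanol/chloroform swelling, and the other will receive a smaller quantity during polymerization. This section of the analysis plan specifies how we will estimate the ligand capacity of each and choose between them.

On beads of this kind, titrated carboxyl content and coupling capacity move in opposite directions when dots are added. The titrated total climbs, whereas small-amine coupling declines by around two-thirds with swelling and around one-third with the lighter loading during polymerization. In both cases the dots lie at or just under the surface. Neither titration nor dot-free beads will therefore supply our capacity estimates.

The primary measurement will be made directly on each loaded preparation. Portions of 5 mg will be activated with excess EDC/sulfo-NHS in pH 5 MES for 1 hour, then left overnight in pH 8 phosphate with 0.2 µmol of the pyridyl disulfide amine N-APPA. After washing, they will receive 4 mM TCEP for 45 minutes. We will spin out the beads and measure the liberated 2-thiopyridone at 343 nm.

Absorbance divided by the path length and by 8,000 M⁻¹cm⁻¹ will give its concentration. Multiplying by the release volume and dividing by bead mass will give capacity. Because the reporter supplied amounts to only 40 nmol/mg, we will repeat at a higher dose and accept a value only when extra reporter no longer increases it.

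The preparations differ in both route and dot dose, and which of these governs the loss is unresolved. We will report any difference as one between preparations. Before altering either factor, we will compare untreated beads, loaded beads and beads processed without dots, to separate the contribution of the dots from that of the process. That comparison will use 3.2 mM toluidine blue at pH 8 for 20 minutes, washing, desorption in 1% SDS for 30 minutes, and reading at 632 nm (ε = 50,000 M⁻¹cm⁻¹), normalized to recovered dry mass. This dye reads about a third below N-APPA but preserves the ranking.

We will select the preparation with the higher saturated N-APPA capacity and calculate ligand quantities from that value.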